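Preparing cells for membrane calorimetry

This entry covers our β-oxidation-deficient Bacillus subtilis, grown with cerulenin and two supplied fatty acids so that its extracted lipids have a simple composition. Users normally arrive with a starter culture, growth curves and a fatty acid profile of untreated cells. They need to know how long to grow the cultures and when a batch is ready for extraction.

1. Reserve time for five to eight 1:20 passages. Dilution predicts 0.25% native chains after two, but assumes an instant, complete halt to synthesis. Clearance and adaptation can take much longer. The range has thin support, so step 5 sets the endpoint.

2. Titrate each cerulenin batch, starting near 50 µg/mL, because potency varies. Choose a dose that stops growth unless fatty acids are supplied, and prepare it fresh.

3. Feed palmitic and anteiso-pentadecanoic acids at 8 mg/L each, providing a high-melting and a low-melting chain. Include 10 g/L fatty-acid-free albumin as carrier, and transfer at OD600 0.8–1.0.

4. Pair each passage with a cerulenin culture lacking fatty acids. Growth reveals a failed block, although no growth cannot exclude slight synthesis.

5. Run GC/MS on methyl esters at every passage, because growth does not prove replacement. Continue until iso-branched chains and anteiso-17:0 fall below your tolerance. Recheck the inhibitor if they plateau.

6. Profile the final pellet, because cells need not incorporate the chains in the ratio supplied.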